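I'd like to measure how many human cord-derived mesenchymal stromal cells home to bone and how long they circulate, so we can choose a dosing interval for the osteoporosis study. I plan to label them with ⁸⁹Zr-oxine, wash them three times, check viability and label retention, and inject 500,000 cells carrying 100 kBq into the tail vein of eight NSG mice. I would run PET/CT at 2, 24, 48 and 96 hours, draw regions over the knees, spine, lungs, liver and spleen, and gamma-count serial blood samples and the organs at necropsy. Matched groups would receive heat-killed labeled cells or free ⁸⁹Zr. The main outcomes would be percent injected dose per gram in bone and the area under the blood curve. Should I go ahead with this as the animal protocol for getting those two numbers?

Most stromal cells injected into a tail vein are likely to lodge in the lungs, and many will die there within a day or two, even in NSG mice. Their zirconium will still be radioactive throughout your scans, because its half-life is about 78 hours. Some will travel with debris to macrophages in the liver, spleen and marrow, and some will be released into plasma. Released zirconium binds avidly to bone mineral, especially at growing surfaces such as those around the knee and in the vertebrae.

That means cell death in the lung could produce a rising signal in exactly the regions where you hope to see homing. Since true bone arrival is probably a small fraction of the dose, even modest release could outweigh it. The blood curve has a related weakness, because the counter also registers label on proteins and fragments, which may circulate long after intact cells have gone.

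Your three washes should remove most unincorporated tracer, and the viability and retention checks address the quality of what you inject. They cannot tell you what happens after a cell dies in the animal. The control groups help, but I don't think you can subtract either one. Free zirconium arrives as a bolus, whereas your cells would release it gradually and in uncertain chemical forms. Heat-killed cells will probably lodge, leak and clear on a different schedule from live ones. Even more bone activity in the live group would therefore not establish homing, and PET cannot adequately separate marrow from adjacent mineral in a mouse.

If the background cannot be subtracted, could it be prevented? Released zirconium has to cross the extracellular fluid and plasma to reach mineral, and a chelator waiting there could intercept it. Deferoxamine binds zirconium very tightly, gives a complex that the kidneys excrete, and penetrates cells poorly. It should therefore lower the false signal in both bone and blood while leaving living cells labeled.

I would go ahead only with deferoxamine added to the animal protocol, since otherwise both numbers are likely to be overestimates. Inject the first dose shortly before the cells and repeat it several times daily through the 96 hour scan, because the drug is short-lived, leakage continues, and zirconium already in bone is unlikely to come back out.

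Include deferoxamine in your retention assay to confirm that it does not strip live cells, and give it to half of the free zirconium group to measure what still reaches bone. Counting marrow separately at necropsy will distinguish it from mineral, although label in macrophages means the homing figure remains an upper estimate.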